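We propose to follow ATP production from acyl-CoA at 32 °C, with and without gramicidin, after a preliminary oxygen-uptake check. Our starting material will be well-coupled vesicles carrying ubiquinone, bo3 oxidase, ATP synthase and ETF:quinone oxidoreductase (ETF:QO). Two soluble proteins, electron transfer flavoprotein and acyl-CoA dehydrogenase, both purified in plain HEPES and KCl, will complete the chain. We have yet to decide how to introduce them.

Completing a chain on finished vesicles made me pause as a reviewer, because its first steps can run normally while the last one fails. ETF:QO is the relevant example. Added from detergent stock at 0.5 µM or more, it sustains oxygen uptake but compromises ATP synthesis, probably through proton leak, which is why it belongs in the original reconstitution.

That damage, however, needs something that disturbs the bilayer, either detergent or an inserting protein. Your ETF:QO is already in place, and the two remaining proteins are soluble and bring no detergent.

Simply pipette them into the assay at about 4 µM each. Use 3 mg/mL lipid, 2 mM ADP, 10 mM phosphate and 12.5 mM magnesium chloride, start with 5 mM acyl-CoA, and measure ATP as proposed.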